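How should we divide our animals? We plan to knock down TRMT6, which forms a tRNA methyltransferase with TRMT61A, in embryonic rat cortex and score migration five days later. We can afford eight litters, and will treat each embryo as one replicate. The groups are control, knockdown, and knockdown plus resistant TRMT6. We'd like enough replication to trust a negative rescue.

Before counting embryos, consider that you're restoring only part of an enzyme. A replacement subunit may stay inactive, probably for want of enough free partner, and replication merely makes that failure more precise.

ADAT3 behaves this way in mouse cortex, rescuing only alongside ADAT2. Whether TRMT6 similarly needs extra TRMT61A is something to test, but if so, eight litters could make you confidently dismiss a real phenotype.

No sample size turns failed single-subunit rescue into proof of an off-target effect, so budget for co-expressing the untargeted partner. First compare soluble and total TRMT6 in cultured cells with and without TRMT61A, where stabilisation would warn of dependence. Then use two litters to pilot doses and estimate variance. Size the main experiment for five groups, mixed within litters: your three, knockdown plus TRMT61A, and knockdown plus both subunits. Reserve embryos for the partner and the pair without knockdown.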